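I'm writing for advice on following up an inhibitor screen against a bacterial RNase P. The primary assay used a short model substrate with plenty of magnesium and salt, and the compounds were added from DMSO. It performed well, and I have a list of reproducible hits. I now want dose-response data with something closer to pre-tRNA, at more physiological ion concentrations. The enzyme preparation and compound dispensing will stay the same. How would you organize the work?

I would revisit the dispensing first, because your screening level of DMSO may well inhibit the new reaction. Using the same enzyme is no protection. Its limit can drop from around 30% with a minihelix and abundant ions to 2% or less with a native-like substrate and fewer ions. Nobody has established here whether substrate or buffer matters more, so test them together.

Begin with a compound-free series from 0 to 10% DMSO, including 0.5, 1 and 2%, and extend it if you screened higher. A level is usable when its initial rate matches the rate without solvent.

Compare that limit with your requirement, which is 100 × top dose / stock concentration. Stay with DMSO if it fits. If it doesn't, make stronger stocks or start again from solid in PEG 200. About 10% final PEG is a sensible target, subject to its own titration and a solubility check.

Then record curves at early, linear time points, with both vehicle and solvent-free controls. Validate promising hits by denaturing gel, direct binding and substrate displacement, and test whether they merely bind the substrate RNA.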